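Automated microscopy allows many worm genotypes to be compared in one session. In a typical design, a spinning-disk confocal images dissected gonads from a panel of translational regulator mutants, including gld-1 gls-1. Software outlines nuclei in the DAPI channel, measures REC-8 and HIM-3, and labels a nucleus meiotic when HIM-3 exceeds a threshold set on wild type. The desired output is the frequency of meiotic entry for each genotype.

The classifier inherits the weakness of its marker. In gld-1 gls-1, cells enter meiosis with HIM-3 undetectable, so the software would report a complete block. No threshold can recover a signal lost along with the RNA regulators.

Prepare another batch with phospho-specific anti-SUN-1, anti-REC-8 and DAPI, and have the program order nuclei by distance from the distal tip. It should call entry where three features agree: nucleoplasmic REC-8 falls steeply, chromatin becomes crescent-shaped, and neighboring nuclei beyond that boundary show envelope phospho-SUN-1. Requiring neighbors guards against isolated dividing cells. Allow for REC-8 retained on chromosomes.

Assign a negative only when nucleoplasmic REC-8 stays high throughout and both crescents and meiotic staining are missing. Send conflicting cases for inspection and an independent stain. Check the calls by eye on wild type and entry-defective gld-3 nos-3, and verify penetration with GLH-2.

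This HIM-3 failure is known from a single allele combination. Run both meiotic markers on the panel's uncharacterized genotypes, and list the markers beside each frequency.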